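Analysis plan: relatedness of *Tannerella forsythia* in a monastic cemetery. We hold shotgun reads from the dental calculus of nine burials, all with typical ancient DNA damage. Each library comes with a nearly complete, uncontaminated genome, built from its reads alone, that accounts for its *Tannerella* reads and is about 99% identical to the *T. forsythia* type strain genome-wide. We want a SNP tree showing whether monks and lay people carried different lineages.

Map all nine libraries to the *T. forsythia* reference and call SNPs in one shared alignment. Remove duplicates, filter on base and mapping quality, and trim or rescale damaged read ends. Mask repeats and highly conserved regions, leave ambiguous positions uncalled, and account for recombination before building the tree. Then see whether the two burial groups fall into supported clades.

A single reference would be unsafe if species identity were unknown. Ancient calculus often holds *Candidatus* Tannerella abscondita, a sister species whose reads map to *T. forsythia*, inflating SNP counts and leaving prtH and forsylisin uncovered. Damage patterns cannot expose that substitution. It takes de novo assembly and a comparison of average nucleotide identity, with the species boundary near 95%.

Here that evidence is already in hand. Each genome was built without a reference, lies well inside the species boundary, and leaves no second *Tannerella* population unexplained. The reference is appropriate, no further species discovery is needed, and the filtered SNPs can be read as variation within *T. forsythia*.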